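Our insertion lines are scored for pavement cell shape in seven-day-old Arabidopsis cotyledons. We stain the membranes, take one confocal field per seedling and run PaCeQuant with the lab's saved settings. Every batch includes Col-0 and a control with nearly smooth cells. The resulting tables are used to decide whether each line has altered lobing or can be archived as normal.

Before archiving a line:

1. Overlay outlines on the raw images and count missed or split cells by genotype. Large, heavily lobed cells can drop out, making a more-lobed line resemble Col-0. The smooth control only proves that we can see reduced lobing.
2. Draw a diagonal across each field and, blind to genotype, outline every complete, in-focus cell touching it in ImageJ. This step matters most because the software no longer chooses the cells. Take 60 to 100 or more cells from 7 to 20 or more plants per genotype, in each of two or three replicates.
3. Record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Both ratios generally fall with lobing.
4. Compare detected and missed cells within this sample, since diagonals themselves favor large cells.
5. Estimate the difference from Col-0 both ways, with plants as replicates. Use the traced values if detection depends on shape or the estimates disagree.
6. Write "unchanged" only if the traced sample's confidence interval excludes a meaningful effect.

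Evidence for this bias is limited, so recheck whenever stains or software change.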